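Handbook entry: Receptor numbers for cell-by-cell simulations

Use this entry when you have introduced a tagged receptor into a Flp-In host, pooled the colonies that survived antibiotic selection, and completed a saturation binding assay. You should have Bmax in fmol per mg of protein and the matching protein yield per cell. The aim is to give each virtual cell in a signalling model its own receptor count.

1. Calculate M = 0.602 × Bmax × P, with P in pg per cell. Binding supplies only this mean.

2. Treat the distribution's shape as unknown. Selection guarantees only resistance. Despite the shared integration site, some receptors range from undetectable to very abundant within a pool, so assuming uniformity can overcount responsive cells.

3. Stain the tag for flow cytometry, using parental cells to define negatives. Use chilled live cells for surface receptor or permeabilised cells for total receptor, so that staining matches what your radioligand reaches.

4. Subtract background, scale the intensities to average M, and resample them. This preserves both dim and bright cells.

5. Until staining is available, compare negative fractions f of 0, 0.25 and 0.5, giving expressers a mean of M/(1 − f) and coefficients of variation from 0.35 to 1.5. These are only stress tests, so if they change your conclusion, you must measure.

6. Check the simulated mean, negative fraction and upper tail, because a correct average can conceal the wrong shape.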